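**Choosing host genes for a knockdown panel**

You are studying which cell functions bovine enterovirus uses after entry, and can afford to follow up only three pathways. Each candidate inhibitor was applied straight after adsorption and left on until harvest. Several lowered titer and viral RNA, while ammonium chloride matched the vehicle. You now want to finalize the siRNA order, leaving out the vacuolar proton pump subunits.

**Action:** Hold the order until you have varied when ammonium chloride goes in. A dose tolerated from the outset can sharply cut yield when first given during exponential growth, so your ranking may discard a relevant pathway. How often this happens is unknown.

1. Locate the rise in RNA and titer on a synchronized, single-cycle curve.
2. Dose separate wells after adsorption, before the rise, at its midpoint, at its end and on the plateau. Keep gaps around the rise below a sixth of the cycle.
3. Give controls identical medium changes, sample at each addition and harvest everything together.
4. Calculate log10(treated/control) for both readouts at each start time. A value of −1 means a tenfold reduction.

**Deciding the order:** If a later start inhibits, keep the pump subunits as candidates. Measure vesicle pH and repeat with bafilomycin before crediting acidity, since sudden ammonium exposure could do other damage. If no start time matters and neutralization is verified, drop them. If you must order today, list the pathway as unresolved.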